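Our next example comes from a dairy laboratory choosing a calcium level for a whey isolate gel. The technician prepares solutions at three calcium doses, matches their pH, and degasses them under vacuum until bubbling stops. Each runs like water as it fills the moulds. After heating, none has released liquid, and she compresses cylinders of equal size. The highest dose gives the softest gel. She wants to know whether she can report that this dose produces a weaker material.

Start by asking whether the mixtures were fluid when they were degassed. Hardness can mislead when calcium or acid has already formed a weak gel, because bubbles survive a brief spin and heating merges them into voids. You would then need the small-strain modulus and cut surfaces before blaming the protein.

Her solutions, however, ran like water with the calcium already in, so the vacuum could clear the air. She should compare hardness across independent batches as usual and, if the difference exceeds their scatter, report a weaker gel at the highest dose.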